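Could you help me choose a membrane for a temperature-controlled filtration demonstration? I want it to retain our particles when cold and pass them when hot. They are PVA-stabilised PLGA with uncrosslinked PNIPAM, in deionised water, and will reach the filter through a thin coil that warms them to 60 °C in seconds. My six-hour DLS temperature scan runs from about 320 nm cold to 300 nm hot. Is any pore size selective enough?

Remeasure the hot diameter before buying membranes. These particles end up smaller when heated faster, and the difference persists in water, so your six-hour scan may greatly overestimate what leaves the coil.

Size a sample at 25 °C, then send it through the coil into a cuvette held at 60 °C. Record the achieved heating rate and read after about 30 seconds. Repeat for three cycles at your working concentration, checking cold recovery. If the two distributions separate, test a pore size between them and specify that heating rate for the demonstration.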